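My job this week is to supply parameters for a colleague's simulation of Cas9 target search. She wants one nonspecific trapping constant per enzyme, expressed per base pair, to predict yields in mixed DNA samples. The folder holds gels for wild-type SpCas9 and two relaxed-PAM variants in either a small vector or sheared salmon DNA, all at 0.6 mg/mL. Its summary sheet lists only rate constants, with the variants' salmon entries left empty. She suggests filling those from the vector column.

Each band records how much target was cut while the enzyme was also encountering competitor, and that interference can reduce both speed and final yield. The sheet keeps only speed. Sheared genomic DNA can leave wild-type's fast rate near its plasmid value while shrinking the amplitude to around a fifth. Those empty cells may well be flat curves. Copying the vector values would make her simulation badly overpredict yields.

First I'll requantify the gels as cut over total, refit with amplitudes floating, and enter any flat series as a detection limit. Then each competitor gets its own titration at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL. I'll premix it with target, add ribonucleoprotein, and sample from seconds to two hours. Enzyme comparisons will come from doses where all three make product.

She'll get rate and amplitude against dose for each DNA, since one constant per base pair won't cover both. I can't tell her whether fragment ends or sequence diversity cause the difference. If she wants intact genomes or chromatin, we'll need to measure those directly.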